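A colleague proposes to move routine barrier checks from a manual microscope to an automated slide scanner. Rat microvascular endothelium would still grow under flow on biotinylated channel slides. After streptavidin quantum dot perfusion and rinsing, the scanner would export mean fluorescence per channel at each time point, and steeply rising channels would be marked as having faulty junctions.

The tracer should change before this is automated. On these cultures, dots yield about four times avidin's resting apparent permeability although they are larger, and a different imager won't remove that discrepancy. Healthy channels could fail. The signal may reflect crossing, sticking or retention in cells.

Scan FITC-avidin instead, computing permeability as (slope / luminal intensity) × (volume / wall area). Save images with cell outlines, because channel means conceal where deposits form. Export dots separately as apparent permeability, and flag channels where avidin builds up faster at cell edges.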